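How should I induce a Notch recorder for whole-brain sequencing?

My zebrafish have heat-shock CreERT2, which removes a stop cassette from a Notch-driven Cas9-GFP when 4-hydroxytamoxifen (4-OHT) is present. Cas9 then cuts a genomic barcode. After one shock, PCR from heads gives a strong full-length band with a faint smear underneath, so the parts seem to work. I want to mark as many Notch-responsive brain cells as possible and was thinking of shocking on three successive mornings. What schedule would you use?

A barcode can record Notch only in a cell whose stop cassette has been removed, and each heat shock appears to remove it in rather few cells. Excision is permanent, but the supply of CreERT2 is probably brief. Three morning shocks are therefore unlikely to do much better than one. Give many short, mild pulses with 4-OHT always present, which can take editing from around a fifth of barcodes to around four fifths without noticeably harming survival.

1. Shock the embryos for 35 minutes at 37°C at 8 hours post-fertilization (hpf), then leave them overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hpf, give each barcode carrier its own PCR tube with 100 µl of embryo medium containing 10 µM 4-OHT.
3. With the lid heater off, run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C. This is the central step, and it takes about 19 hours.
4. Replace the drug solution after cycle four.
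5. Around 48 hpf, transfer the embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C. Wash them and raise the green ones.
6. At three days, check head amplicons for shifted bands and sequence them.

The schedule rests on little data, so include single-shock siblings and siblings cycled without drug, which should stay unedited. Watch survival through day six before scaling up. For a specificity control, block Notch during the entire induction, because a short early block may have no effect. Follow GFP too, since recording may end within about five days.

Expect larger deletions, with perhaps a fifth of barcodes too short to map. Keep small fragments during cleanup and report them separately from your edited percentage. Matching edits can arise independently, so do not read them as proof of a clone.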